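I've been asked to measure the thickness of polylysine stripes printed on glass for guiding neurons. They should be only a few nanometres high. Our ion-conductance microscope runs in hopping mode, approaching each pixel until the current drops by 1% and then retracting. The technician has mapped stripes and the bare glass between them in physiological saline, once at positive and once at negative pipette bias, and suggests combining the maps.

Each hop stops at a gap that should depend on surface charge, being widest near neutrality and narrower for either sign. Polylysine and glass differ in charge, and flipping the bias only roughly mirrors that dependence, so averaging won't reliably remove the error. I'll subtract the maps to see charge contrast.

With no polylysine-on-polylysine step, I'll measure thickness by atomic force microscopy in saline at about 100 pN. The alternative is modelling both standoffs for our pipette. This behaviour is expected but untested in hopping mode, so I'll compare both maps against the force-microscope heights.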